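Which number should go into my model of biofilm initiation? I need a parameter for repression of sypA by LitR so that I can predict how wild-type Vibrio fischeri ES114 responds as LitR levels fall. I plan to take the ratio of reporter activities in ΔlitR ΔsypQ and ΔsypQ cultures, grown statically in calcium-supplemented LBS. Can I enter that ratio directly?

Measure the ratio in matrix-producing strains too, with their biofilm cells included, before fixing the parameter. In this system, removing LitR gives about twice the reporter activity without sypQ and hardly any increase with it. Your model could therefore build a property of the mutant into every wild-type prediction. An ordinary sample from intact cultures won't settle it either, because one untested possibility is that the most active cells stay stuck in the film.

Grow wild type, both single mutants, the double mutant and a promoterless control together. Read a standard aliquot of each. Then lyse the remainder with all surface and wall material, which is the best available starting point rather than a proven correction. Inspect for complete lysis microscopically and calculate activity per milligram of protein.

Take the ratio without LitR to with LitR in each background. Repeat any run with residual clumps or near-background signal. Where the whole-culture ratios coincide, your planned value is suitable. Where they diverge, give the model the intact whole-culture value.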